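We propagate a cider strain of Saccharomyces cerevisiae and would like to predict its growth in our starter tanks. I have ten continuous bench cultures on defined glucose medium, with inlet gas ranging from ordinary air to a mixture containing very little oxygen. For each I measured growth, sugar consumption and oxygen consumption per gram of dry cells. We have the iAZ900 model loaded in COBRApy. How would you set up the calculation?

Plan on one edit to the network as well as entering your measurements. In iAZ900, the optimizer can use a loop involving mitochondrial aspartate transport to overstate growth when sugar uptake is high relative to oxygen uptake. The loop probably provides energy without respiration, so your air-fed cultures could match nicely while the low-oxygen predictions are wrong.

1. Fix the glucose and oxygen exchanges at each culture's measured rates, with uptake negative. Leaving oxygen free would hide the switch to fermentation.

2. List the reactions involving mitochondrial aspartate and read their equations. Find the transporter that moves aspartate between cytosol and mitochondrion without exchanging it for glutamate, and set its bounds to (0, 0) for all ten cultures. It lacks known literature support. Yeast 7 calls it r_1117, but do not rely on that identifier in your model. Keep the true aspartate-glutamate exchanger.

3. Maximize growth in the original and edited models. Graph prediction minus measurement against glucose uptake divided by oxygen uptake. The edit should lower the excess at large ratios and hardly affect cultures that already fitted. This is also your check that it works for your strain.

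4. One block may not suffice. If an overshoot remains, choose the worst culture and run parsimonious flux balance analysis with `cobra.flux_analysis.pfba(model)`, which minimizes total absolute flux at optimal growth. Look for very large exchanges and for internal fluxes that dwarf sugar uptake. Cycles still running probably contribute to growth.

5. Check each member of such a cycle against its protein's known function. Disable unsupported reactions individually, recalculating all ten cultures each time.

6. Finally, tune ATP maintenance or rescale if needed. Doing so sooner would only disguise the network error. Judge the result by slope and residuals too, because predictions can correlate well and still be too large.

Keep this to aerated propagation. The correction has not been tested under anaerobic conditions such as the cider fermentation itself.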